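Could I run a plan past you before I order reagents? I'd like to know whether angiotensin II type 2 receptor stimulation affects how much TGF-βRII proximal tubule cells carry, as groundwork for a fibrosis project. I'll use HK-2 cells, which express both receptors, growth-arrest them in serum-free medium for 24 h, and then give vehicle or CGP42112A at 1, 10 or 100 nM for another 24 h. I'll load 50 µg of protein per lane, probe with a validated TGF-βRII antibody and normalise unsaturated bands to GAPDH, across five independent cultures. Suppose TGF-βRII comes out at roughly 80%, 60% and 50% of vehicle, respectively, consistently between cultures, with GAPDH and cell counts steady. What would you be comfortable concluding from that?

Treated and vehicle cultures share the same starvation, incubation time and solvent, so those influences should cancel. Normalisation would fail to cancel loading differences if treatment changed GAPDH or killed cells, but GAPDH would have to double to create an apparent halving. With equal protein loaded, unsaturated bands, and steady GAPDH and cell counts, that explanation does not hold.

The remaining difference is anything CGP42112A does besides stimulating the type 2 receptor, which a vehicle control cannot subtract. The obvious candidate is type 1 receptor binding at 100 nM. However, the compound's affinity is roughly nanomolar or better at the type 2 receptor and micromolar or weaker at type 1, so type 1 occupancy should be small even at the top dose. Moreover, 40 of the 50 percentage points of reduction are already present at 10 nM. An off-target action would need low-nanomolar potency to explain that, and discarding the 100 nM result would leave the conclusion intact. The flattening response also fits saturation of a high-affinity site.

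These results would support concluding that CGP42112A lowers total TGF-βRII protein in growth-arrested HK-2 cells in a concentration-dependent manner, by about half at 100 nM after 24 hours, most likely through type 2 receptor stimulation. The plan is sound as groundwork. Blockade by PD123319 would strengthen the receptor attribution, while surface receptor abundance, TGF-β responsiveness and effects on fibrosis are questions for the next stage.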